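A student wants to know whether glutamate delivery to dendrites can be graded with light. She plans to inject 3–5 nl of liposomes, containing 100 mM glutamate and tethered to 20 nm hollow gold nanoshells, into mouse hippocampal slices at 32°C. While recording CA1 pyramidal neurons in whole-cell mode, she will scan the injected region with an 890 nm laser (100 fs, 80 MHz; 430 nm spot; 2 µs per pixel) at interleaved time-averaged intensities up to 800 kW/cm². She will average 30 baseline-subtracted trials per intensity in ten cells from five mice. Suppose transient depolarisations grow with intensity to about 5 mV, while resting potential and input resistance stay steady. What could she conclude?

The light could act on tissue as well as on liposomes. However, 800 kW/cm² over a 430 nm spot amounts to only about 1.2 mW, delivered for 2 µs per pixel. That is modest by two-photon imaging standards, and tissue absorbs weakly at 890 nm, so direct excitation is unlikely.

The gold deserves more attention, because it absorbs strongly and can produce heat and tiny transient bubbles. These effects are intense at the tethered liposome but fade over tens to hundreds of nanometres. Rapid warming changes membrane capacitance by roughly 0.3% per degree, worth about 0.2 mV per degree even if the entire cell is heated. A 5 mV response would thus need large, widespread heating that this brief, milliwatt exposure is unlikely to supply. Shells touching a dendrite could porate it, but they are not targeted to neurons, and repeated injury over so many trials would probably alter resting potential or input resistance. Small pores that reseal quickly remain possible, though less likely than release of 100 mM glutamate near receptors that respond to micromolar concentrations.

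The liposomes could also leak or run out of cargo. Substantial leakage should depolarise the cell and lower its resistance, contrary to the observations. Depletion would shrink later responses, but interleaving prevents it from creating an intensity trend.

She could reasonably conclude that light evokes graded depolarisations without evident damage, most probably by grading glutamate delivery. The voltage is not a linear measure of dose, and its growth could reflect more liposomes recruited, more release from each, or both. Loss of the response with AMPA and NMDA receptor blockers, and its absence with glutamate-free gold-tethered liposomes, would confirm the attribution, and both are the expected outcomes.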